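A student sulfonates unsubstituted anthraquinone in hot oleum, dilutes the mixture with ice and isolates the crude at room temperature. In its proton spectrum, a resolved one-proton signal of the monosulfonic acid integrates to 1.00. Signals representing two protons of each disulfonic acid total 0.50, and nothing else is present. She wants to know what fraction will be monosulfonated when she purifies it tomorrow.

An integral I is proportional to amount times proton count n, so xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ). Applying today's fraction tomorrow requires a stable composition. That fails for hydroxyl-rich emodin, whose polysulfonated forms revert to one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature. Her anthraquinone, however, has no activating hydroxyl groups, and its sulfonic acids need forcing conditions to desulfonate. The ordinary reading therefore holds: x = 1.00/(1.00 + 0.50/2) = 0.80. She should expect 80 mole percent and separate the mixture as usual.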